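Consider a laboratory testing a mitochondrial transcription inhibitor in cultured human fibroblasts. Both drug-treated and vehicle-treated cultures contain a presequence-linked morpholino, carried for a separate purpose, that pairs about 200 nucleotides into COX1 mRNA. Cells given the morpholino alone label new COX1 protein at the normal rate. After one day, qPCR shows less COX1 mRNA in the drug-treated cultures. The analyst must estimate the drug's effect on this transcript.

The ordinary calculation applies: report 2^(−ΔΔCt) relative to vehicle, using a stable nuclear reference. A morpholino can itself deplete COX1 mRNA swiftly and severely when it blocks translation in human cells, although not in isolated mitochondria. This one binds internally and leaves synthesis intact, so the decrease can be assigned to the drug.

Experiments with blocking morpholinos require checking each target's RNA and labeling new protein. Transcripts vary, and impaired translation remains a tentative explanation, because ribosome inhibitors yield unexplained falls, rises or no change in COX1 mRNA across laboratories.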